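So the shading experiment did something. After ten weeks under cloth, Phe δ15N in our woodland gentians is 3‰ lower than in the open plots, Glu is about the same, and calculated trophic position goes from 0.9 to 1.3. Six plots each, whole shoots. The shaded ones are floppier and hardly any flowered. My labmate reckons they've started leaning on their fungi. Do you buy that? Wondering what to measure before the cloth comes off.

Not yet. The whole shift comes from Phe, since 3‰ divided by the usual 7.6‰ gives your 0.4 rise. Plants feeding on fungi tend to be enriched in both Glu and Phe, so their calculated trophic position stays near or below 1 and can't measure reliance. Your falling Phe and flat Glu don't fit that pattern.

My bet is that shading cut lignin and other phenolic production. That pathway preferentially deaminates light Phe and leaves the remainder enriched, so less activity means lower Phe δ15N. Floppy stems fit that. The other strong candidate is tissue mix, because you're comparing flowering shoots with mostly vegetative ones.

Before uncovering them, collect leaves of matched age from all twelve plots, keeping stems and flowers separate. Take a neighbour unlikely to feed on fungi from both treatments too. Measure amino acid δ15N, lignin and total phenolics, freezing material promptly for the phenolics. If the gap disappears in matched leaves, it was tissue mix. If Phe tracks phenolics or also falls in the neighbour, that favours shade metabolism.

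To give your labmate's idea a fair test, check whether shade raises Glu and Phe each relative to the neighbour, a tentative sign of fungal organic nitrogen in green plants. For carbon, add bulk δ13C and δ2H. Growing enrichment relative to the equally shaded neighbour would be encouraging, though arbuscular fungi are isotopically close to their hosts, so unchanged δ13C wouldn't exclude it. Save roots in 50 to 70% ethanol for colonisation counts. If you can, leave the cloth on until the first results arrive.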